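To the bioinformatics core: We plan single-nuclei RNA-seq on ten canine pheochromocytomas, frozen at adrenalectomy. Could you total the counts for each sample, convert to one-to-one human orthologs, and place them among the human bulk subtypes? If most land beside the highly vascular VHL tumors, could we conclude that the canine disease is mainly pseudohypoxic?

A sample total blends several populations in whatever ratio the isolation yields. Matching such a blend to a catalog can pick out shared background instead of shared identity. In human tumors, normal nuclei can displace a profile from its subtype, probably because recovered nuclei misrepresent the sources of bulk RNA. We would suspect the same in dogs: plentiful endothelial nuclei could make a tumor look VHL-like without its neoplastic cells being pseudohypoxic.

We therefore propose summing only neoplastic nuclei for the primary placement, although the human reference is whole tissue. We'll identify them by markers and inferred copy number, record their fraction, and run your totals in parallel. Findings are mixed even among labs studying human tumors, so please reserve tissue for matched bulk libraries to test both versions. Your conclusion would be credible if the neoplastic profiles stay beside the VHL tumors and themselves express hypoxia-response genes.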